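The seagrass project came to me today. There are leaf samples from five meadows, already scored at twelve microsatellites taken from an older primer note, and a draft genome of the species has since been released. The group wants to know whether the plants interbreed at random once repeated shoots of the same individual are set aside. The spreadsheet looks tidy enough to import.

I should check that twelve columns mean twelve loci, since these primers predate the genome. The fungus *Lecanosticta acicola* is my warning: MD11 sits within MD1 and MD6 overlaps MD10, reducing ten published markers to eight loci at best. Such pairs stay associated despite random mating, inflating the standardized index of association, r̄d.

I'll align our primers to the draft, group nested, overlapping or adjacent markers, and retain the most dependable from each group. Only then will I redefine genotypes, remove clonal repeats and test r̄d, remembering that separate contigs can still be linked.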